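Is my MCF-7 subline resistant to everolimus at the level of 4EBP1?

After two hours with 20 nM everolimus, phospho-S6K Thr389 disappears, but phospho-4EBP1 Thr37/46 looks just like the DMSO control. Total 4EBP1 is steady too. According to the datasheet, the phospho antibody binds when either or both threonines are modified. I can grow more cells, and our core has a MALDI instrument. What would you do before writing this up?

Use that antibody to capture digested 4EBP1 peptides, and measure the singly and doubly phosphorylated forms separately against isotope-labelled partners. Your band pools them, so conversion of double to single can pass for resistance. Approximately, pooled fold change = f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal.

1. Pick a protease that leaves the epitope intact and both threonines together. List expected masses, including missed cleavages, with 79.97 Da added per phosphate.
2. Grow light and heavy (Lys8/Arg10) SILAC cultures. Give the light cells DMSO and the heavy cells everolimus, then combine equal amounts of lysate protein.
3. Denature, reduce, alkylate and digest 100–200 µg, and desalt on C18.
4. Incubate overnight at 4°C with the antibody covalently coupled to magnetic beads. On separate beads, capture an unmodified 4EBP1 peptide to report abundance.
5. Wash with PBS, 10 mM ammonium bicarbonate and water. Begin with buffered 1 M KCl if background is high.
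6. Elute as small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Establish identities in reflector mode or by MS/MS, and quantify in the more sensitive linear mode.
7. Pair peaks using 8 Da per lysine plus 10 Da per arginine, counting any extra residues from missed cleavages.
8. Divide each form's heavy/light ratio by the unmodified peptide's ratio, and report both results.

A falling double form shows a response even if the single form climbs. Your cells may not behave that way, so check that a label swap inverts the raw ratios, missed-cleavage versions agree, and changes exceed the scatter among replicate captures. You need MS/MS to locate the single phosphate. Peak heights across forms do not give occupancy, because capture and ionisation efficiencies can differ.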